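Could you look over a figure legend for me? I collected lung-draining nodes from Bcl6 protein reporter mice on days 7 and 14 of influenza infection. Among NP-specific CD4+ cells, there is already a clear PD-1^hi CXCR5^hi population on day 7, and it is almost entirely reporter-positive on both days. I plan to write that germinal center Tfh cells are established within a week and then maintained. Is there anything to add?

Hold that claim, because this gate fills before germinal centers form, and percent positive conceals how much Bcl6 rises afterward. Using reporter mean intensities and fixed gates, calculate (high − naive) / (intermediate − naive), where intermediate means PD-1+ CXCR5+ cells. Expect about 1 on day 7 and well above 1 on day 14. Also count germinal center B cells and image GL7+ IgD-negative areas. Use your label only where germinal centers exist and Bcl6 clearly exceeds intermediate. Labs disagree on this pattern, so verify it in your mice.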